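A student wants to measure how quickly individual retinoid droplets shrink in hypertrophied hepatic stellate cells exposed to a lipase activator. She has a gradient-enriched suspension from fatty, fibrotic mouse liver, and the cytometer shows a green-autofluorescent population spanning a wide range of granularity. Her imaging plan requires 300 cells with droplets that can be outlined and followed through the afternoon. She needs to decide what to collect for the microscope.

**Will the most granular green cells provide the best droplets?**

No. Most leave the sorter opaque and diffusely fluorescent, with no separate droplets to track.

**How should she gate?**

She should plot green fluorescence against linear side scatter, preferably from the 561 nm laser, cap the scatter and collect the medium band. Evidence for this boundary is limited, so she should inspect test sorts from both bands.

**How many cells does she need?**

Only about half will be intact, so she should budget 600–900 before handling losses and image visibly intact ones.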